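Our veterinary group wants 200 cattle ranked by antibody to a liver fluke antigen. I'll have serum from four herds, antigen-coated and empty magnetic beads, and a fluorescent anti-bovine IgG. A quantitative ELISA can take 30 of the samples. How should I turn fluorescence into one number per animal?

I'm reducing curves to single numbers without knowing that they share an upper limit. Wherever limits differ, a halfway point misleads, because it describes position and says nothing of size. If I reached for EC50 out of habit, a cow with a low, long plateau could outrank one with far more signal throughout.

Human plasmas on viral-antigen beads can plateau orders of magnitude apart, for reasons unknown. There, signal near the plateau can follow antibody level much better than EC50. For cattle and fluke antigen, that's only a suspicion.

I'll titrate 30 sera, spanning weak to strong, in eight fourfold steps from 1/25, and overlay the raw curves. A shared plateau would make EC50 reasonable. Widely different ones would send me to background-subtracted area over a fixed log-dilution range, or log(antigen/empty) near 1/100. Spearman correlation with the ELISA will decide which I use for the herds.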